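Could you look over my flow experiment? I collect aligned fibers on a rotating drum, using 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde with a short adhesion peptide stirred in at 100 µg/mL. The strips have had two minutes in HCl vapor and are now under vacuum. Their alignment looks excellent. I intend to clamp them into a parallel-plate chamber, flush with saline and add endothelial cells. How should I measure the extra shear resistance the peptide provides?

A quick run would probably tell you, wrongly, that the peptide adds no shear resistance. Acid curing fixes the fibers but leaves blended peptide free to escape, so your saline flush would start stripping it away.

Before assembling the chamber, put the dry strips directly into 1 M NaOH for 12 hours at room temperature, with protection against the corrosive liquid. This makes the peptide stay through later washes. Treat peptide-free strips identically, because base itself can change adhesion.

Next, wash in medium until the pH holds at the fresh value. Mount the strips, apply ultraviolet light for 12 hours and condition them in medium for 6 hours at 37 °C. Seed, wait a few hours and raise the flow stepwise. Compare the shear stress that removes half the cells from each material.

Retention under flow has not been established, and the mechanism is unknown. Perfuse a treated strip containing fluorescent peptide, then measure both strip and effluent, using pH-matched standards and a dye-only alkali control.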